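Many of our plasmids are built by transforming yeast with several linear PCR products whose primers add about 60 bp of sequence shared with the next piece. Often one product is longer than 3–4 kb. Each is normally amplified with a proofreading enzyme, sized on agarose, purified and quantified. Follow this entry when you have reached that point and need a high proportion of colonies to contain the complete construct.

1. Re-amplify each diluted product with primers matching its outermost 20 or so bases. Gels cannot reveal missing overlaps, and tailed primers would recreate them.
2. Include a template-free control and, where available, an assembled plasmid, so that you can recognize contamination or a faulty assay.
3. If only the product fails, remake it from the original template with a different polymerase and retest. Missing ends can hinder assembly more than occasional mutations do.
4. Confirm that the share of correct colonies improves, because supporting evidence is sparse, and sequence plasmids before reuse.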